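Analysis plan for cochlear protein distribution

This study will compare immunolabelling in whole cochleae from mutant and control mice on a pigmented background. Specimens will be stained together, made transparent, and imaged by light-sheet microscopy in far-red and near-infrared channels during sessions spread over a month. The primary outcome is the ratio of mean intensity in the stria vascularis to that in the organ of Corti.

Strial intensity depends partly on storage, since dibenzyl ether exposure beyond one to two weeks adds nonspecific 647 nm and especially 790 nm fluorescence that can surpass true labelling, even with stable dyes. Randomisation would leave ratios inflated. We will therefore clear each session's batch separately, without rocking, and admit only images acquired within seven days to the primary analysis. If batching proves impractical, all specimens will instead be cleared in ethyl cinnamate, once target visibility is confirmed. Because the cutoff rests on qualitative evidence, we will plot no-primary control intensities against storage time.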